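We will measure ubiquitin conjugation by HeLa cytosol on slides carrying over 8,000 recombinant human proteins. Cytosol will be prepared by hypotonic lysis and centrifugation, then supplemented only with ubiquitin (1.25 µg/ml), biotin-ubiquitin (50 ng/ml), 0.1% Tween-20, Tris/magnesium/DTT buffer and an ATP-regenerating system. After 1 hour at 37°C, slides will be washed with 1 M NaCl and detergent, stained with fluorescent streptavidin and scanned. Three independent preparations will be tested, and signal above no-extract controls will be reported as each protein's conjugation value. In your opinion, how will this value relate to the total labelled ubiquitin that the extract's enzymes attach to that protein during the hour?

The obvious reading is that fluorescence above the no-extract control reflects how much labelled ubiquitin was attached during the hour, since the salt and detergent wash removes most loosely bound material.

However, cytosol also contains deubiquitinating enzymes, which remove ubiquitin while the ligases add it. This would matter little if they were inhibited or slow, but neither is likely here. Most are cysteine proteases that DTT keeps active, no inhibitor is included, and they can strip conjugates within minutes at 37°C. Removal also differs among substrates and chain types, so no single correction factor applies. The no-extract control cannot reveal the loss, and three preparations will simply reproduce it.

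The value will therefore represent the net ubiquitin remaining at one hour and will generally underestimate the total attached. A protein that is rapidly modified and rapidly stripped could appear negative. To get closer to total conjugation, pretreat the extract with ubiquitin aldehyde at a few micromolar, include a proteasome inhibitor to limit further losses, and compare slides with and without inhibitors.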